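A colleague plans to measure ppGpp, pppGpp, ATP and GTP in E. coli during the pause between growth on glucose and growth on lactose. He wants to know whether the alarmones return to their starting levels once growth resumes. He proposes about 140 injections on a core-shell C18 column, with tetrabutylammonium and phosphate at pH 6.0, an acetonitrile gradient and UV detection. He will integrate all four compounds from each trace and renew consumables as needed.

The plan suits ATP and GTP, but it cannot show a return to starting levels. This separation generally misses basal ppGpp, gives a poorly resolved induced peak and does not detect pppGpp. He should add a strong anion-exchange run, eluting isocratically with 0.36 M NH4H2PO4 at pH 3.4 plus 2.5% acetonitrile and detecting at 252 nm. About 5 OD600 units will reveal basal ppGpp, though pppGpp will be measurable only while induced.

Renewing the C18 column on appearance would also be wasteful. At least one column of this class splits the ppGpp peak after 30–50 runs under his conditions, yet reportedly keeps working to about 250. Washing routinely with 50 mM EDTA at pH 8.0 restores the shape, without curing the quantification problem. He should check that pH 8.0 is permitted and flank the wash with mostly-water rinses. Every 20–25 injections is a reasonable first try. If a standard stays deformed afterwards, he needs a replacement only when ATP and GTP have worsened too.

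I would approve the plan once it includes the wash and the second run.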